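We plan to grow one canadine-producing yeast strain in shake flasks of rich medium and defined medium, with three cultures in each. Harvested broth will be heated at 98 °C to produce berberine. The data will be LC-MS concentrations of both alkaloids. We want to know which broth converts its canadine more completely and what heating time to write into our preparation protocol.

The endpoint will be the berberine plateau. Canadine largely disappears from heated broth within about 4 hours, yet continuing to 36 hours can roughly quadruple the product. Comparing the media when canadine runs out would mean comparing unfinished conversions.

1. We will measure canadine (S0) and berberine (P0) in every broth before heating and express all concentrations in µM. Berberine calibration will extend to at least the largest S0 + P0.

2. Each broth will be divided among sealed replicate tubes with identical fill volumes and air headspace. We expect to need about 36 hours, but because the plateau time is not established, we will sample at 0, 4, 12, 24, 36 and 48 hours and heat spare tubes alongside.

3. Tubes will be weighed empty, after filling and after heating. Multiplying each reading by the ratio of final to initial liquid mass will give canadine (S) and berberine (P) corrected for water loss.

4. Net yield will be (P − P0)/S0. Subtracting P0 prevents a broth that starts out rich in berberine from appearing to convert well. Each culture will get its own estimate, since broths range from roughly a third to 80% for reasons that are unknown.

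5. Unaccounted material will be S0 − S − (P − P0). We will not treat it as lost while berberine is increasing, because much of the early shortfall is recoverable.

6. A conversion will count as finished when net berberine fails to rise beyond replicate error between samples at least 12 hours apart. If it is still rising at 48 hours, the spare tubes will extend the series. Once it flattens or declines, the remaining shortfall will be recorded as loss under these conditions.

7. We will compare the media by maximum net yield, judging the difference against variation among cultures. For each medium, the protocol will specify the earliest heating time that achieved its maximum.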